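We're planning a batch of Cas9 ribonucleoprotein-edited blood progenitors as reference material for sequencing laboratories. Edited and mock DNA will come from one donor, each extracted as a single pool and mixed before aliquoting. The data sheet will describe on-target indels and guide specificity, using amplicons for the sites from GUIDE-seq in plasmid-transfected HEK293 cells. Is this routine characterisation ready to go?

Vial-to-vial variation is what people generally fear in a reference material, and your pooled extraction deals with it.

However, you would be certifying one material with a checklist drawn up on another. Anything peculiar to the certified material, or too faint for the original survey, then passes without inspection. GUIDE-seq doesn't catch every rare break, and progenitors needn't share HEK293's most susceptible sites, possibly because of chromatin, repair or delivery. Your sheet could understate the editing, and a laboratory detecting a real indel might blame its own assay.

Widen the panel first. A full set of negative GUIDE-seq sites can coexist with measurable editing at predicted sites in primary cells, though whether it does for your guide needs testing. Add all COSMID candidates with up to three mismatches in the 19 PAM-proximal bases, and deep-sequence the combined panel in both DNA pools. On the sheet, list the sites, their sources and the detection limit, and say that other loci and large rearrangements remain unassessed.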